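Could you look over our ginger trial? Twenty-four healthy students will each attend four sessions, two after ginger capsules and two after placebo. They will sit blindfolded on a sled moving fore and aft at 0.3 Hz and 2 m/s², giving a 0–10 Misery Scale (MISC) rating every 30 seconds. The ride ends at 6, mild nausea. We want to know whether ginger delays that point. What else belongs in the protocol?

Add preparations for vomiting. With this motion, about a quarter of young adults retch or vomit on at least one of several visits, within 30 seconds of saying 6. Frequent ratings do not prevent it, and scores can flatten just beforehand.

State the risk on the consent form, and keep bags and cleaning supplies within reach. The rate per ride is less clear, so budget generously for one in four, or 24 of your 96 rides. Prepare identically for ginger and placebo.

In a pilot, teach that 6 means the very first mild nausea, provide a separate stop button, and ask "Any nausea, yes or no?" with each rating. Watch people for five minutes afterwards, then ask when nausea started and how strong it was at the stop. If it began well before 6 or was already strong, retrain them and try stopping at the first yes, although that may not prevent vomiting.

Stopping at 4 or 5 might help, but would remove your nausea endpoint. Keep 6, and equip every ride for vomiting.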